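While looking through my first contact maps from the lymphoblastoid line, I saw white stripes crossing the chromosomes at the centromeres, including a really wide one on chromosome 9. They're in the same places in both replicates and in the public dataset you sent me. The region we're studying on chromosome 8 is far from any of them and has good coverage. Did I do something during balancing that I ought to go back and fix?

No, there's nothing to fix. Those stripes are normal in human Hi-C maps. Centromeres consist of long satellite arrays where short reads can't be placed uniquely, so the reads are filtered out and the nearly empty bins are masked during balancing. Each masked bin blanks a row and a column, which produces the white cross.

Chromosome 9 stands out because it has a particularly large block of satellite heterochromatin beside the centromere, at 9q12. You'll probably see similar wide bands on chromosomes 1 and 16, and blank short arms on 13, 14, 15, 21 and 22. Finding the same stripes in both replicates and the public dataset is just what you'd expect.

Keep your current settings, since forcing those bins back in would amplify noise and could stop balancing from converging. Your chromosome 8 region is well covered and far from the gaps, so you can carry on with it.

Three habits will help with the next steps:

1. Keep masked bins as missing values. Turning them into zeros distorts averages and expected contact frequencies.
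2. When comparing samples, use the same resolution and only the bins that pass filtering in all of them.
3. Plot missing values in light gray, so readers can distinguish them from low contact frequency, and note in the legend that gray marks bins excluded for low coverage.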